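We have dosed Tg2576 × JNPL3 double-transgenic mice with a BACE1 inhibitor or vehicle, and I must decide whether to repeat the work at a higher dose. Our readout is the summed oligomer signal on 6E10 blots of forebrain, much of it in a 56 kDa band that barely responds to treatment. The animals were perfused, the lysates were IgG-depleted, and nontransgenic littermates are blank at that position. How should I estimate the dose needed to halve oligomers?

Blot forebrain from JNPL3 littermates, which have human tau but no human APP, before you estimate any dose. Tau-only brain can produce a 6E10 band near 55 kDa, possibly through cross-reaction with tau. Such a signal would survive perfusion and IgG depletion and be absent from nontransgenic mice. Counting it could make an effective drug look weak.

Match the controls for age and extraction, and load them alongside treated, vehicle, Tg2576-only and nontransgenic samples, plus synthetic Aβ. Run one replicate membrane without primary and another for total human tau. Trust an empty JNPL3 lane only if its tau level equals or exceeds that of the double transgenics.

If JNPL3 gives a band that requires 6E10 and migrates with tau, recalculate both groups' totals without the 56 kDa signal. Subtracting the JNPL3 intensity is unsafe because tau levels may differ. Also distinguish the remaining bands from APP fragments, especially C99 near 12 kDa, which your inhibitor should lower.

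The evidence for this artifact is slight and comes from another tau line, so check identity with tau immunodepletion and Aβ end-specific antibodies.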